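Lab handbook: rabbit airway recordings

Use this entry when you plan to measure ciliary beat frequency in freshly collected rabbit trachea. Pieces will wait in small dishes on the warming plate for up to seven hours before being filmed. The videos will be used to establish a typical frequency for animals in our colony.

Most people would try saline or serum-supplemented medium. Mouse tracheal cilia stop within six hours in warm saline, while serum adds cost and undefined ingredients.

1. Try 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, static at 37.5 °C. Preliminary evidence shows that this maintains mouse frequency for twelve hours.
2. Because rabbits may differ, split several specimens between this and L-15 with 10% fetal bovine serum. Compare frequency, beating cells and flow before and after seven hours.
3. Use complete medium if the recipe is consistently worse. Keep the recipe if both halves stay healthy and match.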